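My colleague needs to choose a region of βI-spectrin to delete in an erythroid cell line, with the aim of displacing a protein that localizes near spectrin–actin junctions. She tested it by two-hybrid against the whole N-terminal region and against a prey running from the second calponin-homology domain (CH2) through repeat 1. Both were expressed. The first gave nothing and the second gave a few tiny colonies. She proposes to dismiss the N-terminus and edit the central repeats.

Two-hybrid colonies grow when the bait can reach its site on the prey, so an absent site and an obstructed site give much the same plate. In β-spectrins, the first helix of CH2 can inhibit binding nearby. Both of her preys include it, which means that they cannot exclude this region. The hint of growth after removing CH1 would also fit a partly masked site.

Before ordering guides, she should locate that helix by alignment and clone a prey lacking both it and CH1. The rest of CH2, the linker and repeat 1 should stay. With the same C-terminal end, her existing shorter prey becomes the matched control. She should compare them from 0 to 200 mM 3-aminotriazole, with low steps at 1, 2, 5 and 10 mM.

Much greater tolerance without the helix would put the N-terminus back among the editing targets, provided that empty bait, bait point mutants and equivalently cut paralogues support specificity. Whether that contact positions the protein in erythroid cells would still need its own test.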